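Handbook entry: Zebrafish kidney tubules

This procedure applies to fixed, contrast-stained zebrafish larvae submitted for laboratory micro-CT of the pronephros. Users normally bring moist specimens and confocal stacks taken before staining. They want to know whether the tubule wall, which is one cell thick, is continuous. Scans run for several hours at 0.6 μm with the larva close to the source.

The usual instinct is to clamp firmly, let the temperature settle, and realign projections afterwards. However, radiant heat keeps arriving during acquisition and can distort the wall in ways that alignment cannot reverse.

1. Set the larva in just-melted cocoa butter inside a 4 mm plastic straw, because this supports it and prevents drying.
2. Cover its position with a few snug layers of reflective Mylar. This is the essential step, because the film reflects heat but passes most X-rays. Tape it outside the imaged region and confirm that it rotates freely.
3. After equilibration, compare projections at one angle several minutes apart. Continued movement calls for more film or more distance.
4. Scan, then segment by intensity first. The butter's crystallinity does not make the background grainy at this scale.
5. Verify the wall by histology and the lumen against the confocal stacks, since preparation can shrink tissue.

The size of the shielding benefit is uncertain. Check it on a spare larva, scanning with film before scanning without, because heat damage may persist.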